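Why would an old mutant be tougher than a new one? I've been reading that a yeast library knockout can withstand an overnight drug treatment that kills a freshly made equivalent. Rounds of regrowth have probably enriched cells with compensating mutations. So a stock's history can conceal what the original change did.

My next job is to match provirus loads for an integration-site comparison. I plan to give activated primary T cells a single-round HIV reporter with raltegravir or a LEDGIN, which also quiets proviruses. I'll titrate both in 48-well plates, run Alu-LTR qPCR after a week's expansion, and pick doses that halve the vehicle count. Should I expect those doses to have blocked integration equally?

I too would be judging an initial event from its descendants, among which the least handicapped are overrepresented. My week of expansion is the library's regrowth, and silence does for a provirus what compensation probably does for the yeast, without needing a mutation.

Reporter-expressing T cells appear to be outgrown while silent proviruses persist. I therefore expect the LEDGIN cultures to keep more of their copies, flattening or even inverting that curve. I would pick too high a LEDGIN dose, or find none that works.

My equivalent of a fresh knockout is a day 3 harvest. I'll match doses on those Alu-LTR counts, normalized to a single-copy gene, and map sites from that DNA. Around day 7 I'll reassay the same cultures and compare late-to-early ratios with vehicle. I'll include raltegravir, since high doses of it can also leave quiet, stable proviruses.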